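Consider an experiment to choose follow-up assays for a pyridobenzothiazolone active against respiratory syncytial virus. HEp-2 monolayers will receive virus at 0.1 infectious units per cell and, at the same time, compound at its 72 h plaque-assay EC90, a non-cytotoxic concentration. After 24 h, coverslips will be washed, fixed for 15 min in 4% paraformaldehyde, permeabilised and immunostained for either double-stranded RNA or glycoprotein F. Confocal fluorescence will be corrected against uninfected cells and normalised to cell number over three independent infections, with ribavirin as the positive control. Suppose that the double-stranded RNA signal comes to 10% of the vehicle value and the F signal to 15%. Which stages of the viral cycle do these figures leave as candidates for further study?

Let's draw the cycle: free virion, attachment, fusion, RNA synthesis, protein production, assembly and release. We add compound with the virus, so it can act anywhere, and a block at any step up to RNA synthesis lowers both markers.

We might worry that a dose borrowed from a 72 h plaque assay distorts the picture. But it is non-cytotoxic and clearly active at 24 h. Another dose would change the depth of inhibition without separating entry from replication.

Could a late block lower both signals by stopping spread? At this inoculum most cells start uninfected, but secondary infections would have to supply nearly 90% of the vehicle signal. RSV progeny are only emerging during the second half of our window, so that is unlikely.

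Then we have the handling. Washing, paraformaldehyde and detergent can alter epitopes or extract material, but they treat both arms alike. The compound's fused aromatic core could fluoresce, which untreated uninfected cells would not correct for. However, washing and permeabilisation should remove much of it, and any residue would add signal, understating inhibition.

So we keep direct virion inactivation, attachment, fusion and entry, and viral transcription or genome replication, including host functions they need. A block confined to F production, assembly or release fits poorly, although an additional late effect remains possible. Neither 10% versus 15% nor resemblance to ribavirin singles out the polymerase. We would next run time of addition, virion preincubation followed by dilution, cold-binding and temperature-shift entry assays, and a minigenome assay.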